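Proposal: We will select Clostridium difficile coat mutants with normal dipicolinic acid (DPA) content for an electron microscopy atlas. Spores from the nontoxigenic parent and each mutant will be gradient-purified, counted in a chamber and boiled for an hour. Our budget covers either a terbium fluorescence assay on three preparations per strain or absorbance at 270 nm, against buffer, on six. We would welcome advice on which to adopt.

Review: Many readers will worry that coat changes distort spore numbers estimated from turbidity, but your direct counts dispose of that.

My concern is that the second option reads a biological mixture at a wavelength that many substances share, with a blank containing none of them. Anything the specimen adds is then scored as target, and replication merely makes the wrong value more precise. For example, mouse inner ears stored for weeks in the clearing solvent dibenzyl ether develop a glow of their own, for unknown reasons, that passes for antibody labelling.

Your equivalent is other ultraviolet-absorbing material in the supernatant. It would raise apparent DPA, admitting to the atlas the very mutants you mean to exclude. In this species, spores with negligible DPA can give high A270 without boiling, so agreement with the parent after boiling would certify nothing.

Take the first option, and pair every preparation with its own unboiled aliquot, held for the hour at 37°C. Add 10 µl of each supernatant to 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. After 15 minutes, excite at 270 nm and read at 545 nm. Select mutants on boiled minus unboiled DPA per spore.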